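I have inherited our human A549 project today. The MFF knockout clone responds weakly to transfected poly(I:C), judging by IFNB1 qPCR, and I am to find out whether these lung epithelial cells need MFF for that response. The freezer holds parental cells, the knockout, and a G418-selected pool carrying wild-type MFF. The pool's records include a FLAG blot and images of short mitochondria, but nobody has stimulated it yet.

Neither record tells me that this pool can signal. Stable wild-type Mff can become overphosphorylated at its AMPK site, dividing mitochondria without restoring interferon. That evidence comes only from mouse fibroblasts, so I need to check here. I will locate our isoform's equivalent of serine 146 and compare phosphorylated over total MFF in the pool and parental cells. A raised ratio would make a failed rescue inconclusive. For the main test, I will transfect wild-type MFF transiently, alongside empty vector, and stimulate a day later. Any new stable rescue line gets alanine at that site.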